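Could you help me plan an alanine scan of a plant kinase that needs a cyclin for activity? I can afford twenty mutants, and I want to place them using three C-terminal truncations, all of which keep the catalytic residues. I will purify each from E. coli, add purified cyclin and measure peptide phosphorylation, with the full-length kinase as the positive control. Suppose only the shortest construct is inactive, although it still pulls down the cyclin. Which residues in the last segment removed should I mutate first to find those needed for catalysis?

Before ordering any mutants, co-express the shortest construct with the cyclin and assay the complex that you purify from those cells. Your whole scan assumes that the missing segment is required, and adding cyclin to separately purified kinase cannot establish that.

The precedent is the catalytic domain of the bacterial enzyme ExoS, made in E. coli. Without its C-terminal tail, it binds its partner 14-3-3β but is inactive after mixing. The same truncation is active when the two are made together. How often other enzymes behave this way isn't established, so your kinase needs its own comparison.

Neither of your controls covers this. The full-length kinase validates mixing only for itself, since a deletion can change how a protein folds or survives alone. The pull-down shows association, which an enzyme can manage without being in a working state.

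1. Express the truncation and cyclin in the same cells, and purify them together.
2. Prepare a catalytically dead mutant with the cyclin by that same route, to reveal any contaminating activity.
3. Make the truncation alone, using the same strain and induction, and mix it with purified cyclin.
4. Assay the three preparations side by side at the same kinase concentration and excess of cyclin, keeping your full-length positive control.

If the truncation works only after co-expression, and the dead mutant stays at background, mixing gave a false negative. The segment could still contribute to the rate, but it is not required for catalysis in this assay, and a search there for indispensable residues would be misdirected. Your two longer truncations need no repeat, because they already work by mixing.

If the truncation is inactive by both routes, you have much better grounds for studying that segment. Commit the twenty mutants to it only in that case.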